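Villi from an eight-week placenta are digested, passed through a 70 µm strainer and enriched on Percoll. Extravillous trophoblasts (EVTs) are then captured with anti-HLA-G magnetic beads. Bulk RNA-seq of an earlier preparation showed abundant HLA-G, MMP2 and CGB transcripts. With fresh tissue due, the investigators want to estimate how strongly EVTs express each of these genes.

A bulk profile arises by pooling RNA from every object in the tube, so each object counts in proportion to its RNA content. Here there are two main kinds. Besides mononucleated EVTs, digestion releases syncytiotrophoblast fragments, roughly 25–80 µm across with 5–15 nuclei. Many fit through the strainer, and these weakly HLA-G-positive bodies can persist through Percoll and bead selection.

Take N objects, of which a fraction p are fragments. Let an EVT hold m units of RNA and a fragment rm. Fragments supply Nprm and EVTs supply N(1 − p)m. Dividing the first by the total gives the fragment share:

f = pr/(pr + 1 − p).

Assuming r = 10 from nuclear counts, p = 0.02 gives f = 0.20/1.18, or about 17%. This is only an illustration, since r has been assumed.

A gene with relative abundance E in EVTs and S in syncytium then reads as (1 − f)E + fS. For CGB genes, S greatly exceeds E, so the second term can dominate. To measure E, we must push p towards zero. Another column may recapture the fragments, but size distinguishes them, which leads to this procedure.

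1. Keep the eluate on ice, and count and measure several hundred objects by bright field with Hoechst.
2. Spread the suspension thinly under a microscope and remove the large multinucleated bodies with a micropipette. Keep them to estimate S.
3. Recount. The chance of seeing no fragments among n objects is (1 − p)^n. Setting this to 0.05 gives a 95% upper bound near 3/n, or 0.5% for 600 objects.
4. Spin at 300 × g for 5 minutes at 4°C, wash in cold PBS, spin again, aspirate and lyse.
5. Confirm high HLA-G and MMP2, with CGB far below S.

Typical values of p are poorly established and probably depend on digestion, so measure it each time.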